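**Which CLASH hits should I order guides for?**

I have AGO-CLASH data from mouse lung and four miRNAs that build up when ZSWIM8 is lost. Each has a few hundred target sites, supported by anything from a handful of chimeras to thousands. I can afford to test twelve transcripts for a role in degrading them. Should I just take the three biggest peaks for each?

**Best answer:** I wouldn't, because big peaks mostly mark ordinary targets. Degradation generally needs strong 3′ pairing, so keep the small peaks too.

Add about 10 upstream nucleotides and predict duplexes. Keep UTR or noncoding sites with perfect seeds, at most seven consecutive mismatches afterward, and six or more contiguous pairs in the miRNA's final 13 nucleotides. Both paired stretches need positive vertebrate phyloP. Choose the three with the most negative RNAhybrid energy against each miRNA's 3′ region alone.

Labs report mixed success, so see where known triggers land before ordering.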